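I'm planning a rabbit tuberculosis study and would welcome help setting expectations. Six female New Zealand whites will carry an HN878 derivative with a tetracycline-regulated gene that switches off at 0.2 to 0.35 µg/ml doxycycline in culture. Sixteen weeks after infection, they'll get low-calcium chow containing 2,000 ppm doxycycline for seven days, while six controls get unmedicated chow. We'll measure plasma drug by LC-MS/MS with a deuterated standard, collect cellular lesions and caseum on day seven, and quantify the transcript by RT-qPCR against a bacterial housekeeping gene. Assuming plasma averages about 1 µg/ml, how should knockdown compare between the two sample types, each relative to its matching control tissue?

Let's follow the drug inward. Plasma at 1 µg/ml is about three to five times the switching concentration. Protein binding narrows that margin, but doxycycline accumulates in cells and tissues, so we expect vascularised cellular lesions to be adequately exposed.

Caseum has no vessels, so could its bacteria escape silencing? We would need effective levels there to stay below roughly a fifth to a third of the plasma value. That happens with very lipophilic drugs that become trapped at the rim. Doxycycline is small and only moderately lipophilic, and we are supplying it for a week across distances of millimetres. A lag is likely, but a lasting shortfall is less so, except perhaps in the largest cores.

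We might also worry that slowly metabolising bacteria in caseum retain old transcript. However, mRNA decay needs no cell division and takes minutes to hours, well short of seven days. Matching control tissue accounts for different baseline expression, provided the transcript is measurable.

We should therefore expect strong, broadly similar knockdown in cellular lesions and caseum, with noisier caseum measurements because of lower RNA yield. Running spare caseum through the LC-MS/MS assay would help interpret any unusually large lesion that responds weakly.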